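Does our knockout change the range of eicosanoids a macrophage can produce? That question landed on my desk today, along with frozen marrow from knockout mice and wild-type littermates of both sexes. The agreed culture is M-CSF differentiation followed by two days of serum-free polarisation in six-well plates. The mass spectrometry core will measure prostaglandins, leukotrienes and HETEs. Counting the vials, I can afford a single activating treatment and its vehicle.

I cannot see a genotype difference if both groups sit below detection. That is the risk with the customary 15 minutes of ionophore, which can leave polarised marrow-derived macrophages barely stimulated. Filter-sterilised Staphylococcus aureus-conditioned medium is the better bet for driving COX and all three LOX branches, so I'll obtain a single ready-made lot.

On the day, I'll swap the medium for 1.5 mL PBS containing 1 mM calcium chloride and give 1% v/v conditioned medium or plain broth. After 3 hours at 37 °C, I'll quench each supernatant in 3 mL ice-cold methanol carrying deuterated standards, chill it for over 2 hours at −20 °C, spin, acidify and extract on C18.

This doesn't work equally well in every lab, so the first wild-type plate is my check. I want protein-corrected stimulated-to-vehicle ratios clearly above one, living cells and a clean cell-free blank. Otherwise I'll adjust dose and duration before thawing more.

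Genotypes get compared within sex, because a three- to fivefold female excess could masquerade as a knockout effect.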